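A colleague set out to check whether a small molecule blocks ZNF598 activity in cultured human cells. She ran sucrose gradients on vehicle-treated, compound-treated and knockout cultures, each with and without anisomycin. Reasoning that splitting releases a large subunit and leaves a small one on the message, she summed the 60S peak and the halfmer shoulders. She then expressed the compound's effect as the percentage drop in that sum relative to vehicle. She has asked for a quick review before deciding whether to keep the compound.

The gradients are suitable, but the calculation could reject a good compound. It assumes that halfmers would disappear without ZNF598, whereas anisomycin produces them in knockout cells too. They may include stalled initiation complexes, though that is unproven. If they made up half her sum and stayed constant, removing all the rest would register as just 50% inhibition. Rescaling halfmers against the knockout would mainly add noise, so they belong in a separate plot.

She has also omitted two useful signals. Losing ZNF598 limits the polysome decline and the 80S increase as well as the 60S increase. She should reintegrate all three as proportions of total ribosomal absorbance and subtract the matching unstressed proportions to obtain Δ. For each, inhibition is 100 × (Δvehicle − Δcompound)/(Δvehicle − Δknockout). She can then average those with control differences well above replicate scatter.

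The underlying evidence is from genetic deletion in a single line, so she should confirm that the three estimates agree. She should also check that the compound neither disturbs unstressed profiles nor has the same effect in knockout cells.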